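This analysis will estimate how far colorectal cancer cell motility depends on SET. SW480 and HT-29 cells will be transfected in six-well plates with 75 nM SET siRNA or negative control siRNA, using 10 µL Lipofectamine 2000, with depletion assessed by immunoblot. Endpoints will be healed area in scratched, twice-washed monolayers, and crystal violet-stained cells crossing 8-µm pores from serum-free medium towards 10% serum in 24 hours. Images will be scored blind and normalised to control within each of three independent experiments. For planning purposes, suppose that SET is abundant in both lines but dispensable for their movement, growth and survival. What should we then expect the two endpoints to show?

Let's imagine that we finish by wrongly concluding that SET drives motility, with a convincing immunoblot and healthy control wells. Where could we have gone astray? By our assumption, losing SET changes neither movement nor cell number, so the difference must come from something else that separates the wells. Lipid toxicity is a poor candidate, because both arms receive the same Lipofectamine and RNA doses.

What differs is the sequence. The SET siRNA could repress other transcripts through its seed region, and neither the blot nor an unrelated control sequence would reveal that. At 75 nM, some such repression is likely. To mislead us, though, it must alter movement or cell number by more than the assay scatter, roughly 15 to 20%. Most off-target changes are modest and need not touch anything that limits migration. A sequence that does is a real possibility, and could repeat in both lines, but nothing here makes that the expected outcome.

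We should also ask whether the assays have room to show a difference. HT-29 cells are cohesive and often cross filters poorly in 24 hours. If controls give only a few cells per field, our ratios will be unstable. That would be obvious in the raw counts, however, and would not systematically favour either arm.

So we should expect a much weaker SET band, with healed area and transwell counts both near 100% of control in each line, within experimental scatter. SW480 will probably move more in absolute terms, and very low HT-29 counts would simply be uninformative. If a reproducible reduction did appear, we would need an independent siRNA or rescue with siRNA-resistant SET before attributing it to the protein.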